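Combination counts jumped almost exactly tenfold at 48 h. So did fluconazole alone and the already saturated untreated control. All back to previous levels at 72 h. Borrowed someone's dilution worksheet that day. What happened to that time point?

Almost certainly the 48 h counts picked up a factor of ten in the dilution or calculation, and the borrowed worksheet is the prime suspect. A saturated culture cannot plausibly grow tenfold, and biology would not move all three arms up and back by the same amount.

The likeliest mismatch is plated volume. Plating 100 µl requires a factor of ten to reach CFU/ml, and some sheets build that into the dilution label, so you may have applied it twice. A sheet that assumes 10 µl spots when you spread 100 µl gives the same error. Next comes tube numbering, with your first tube being neat while theirs is 1:10. Less likely, following an unfamiliar layout made you skip a dilution or plate the neighbouring tube in every series.

To tell these apart, take one raw 48 h colony count, multiply by the dilution factor you actually used and divide by the plated volume in ml. For example, 50 colonies from 0.1 ml of a 1:10,000 dilution is 5 × 10^6 CFU/ml. If the sheet gives ten times your answer, it is a calculation error. Entering your 24 h raw counts into the borrowed sheet is a good cross-check. If the arithmetic agrees and the plates really had ten times more colonies at the same nominal dilution, the slip happened at the bench. Ask the owner how they label tubes and what volume they plate.

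If you can document the error, correct every arm at that time point, keeping the original values and a note of the reason. If you cannot, do not divide by ten just because it fits. Mark the point as a suspected dilution error and analyse with and without it. Log differences between arms at 48 h are unaffected by a shared factor, and your other time points stand, so I would repeat only if you need the absolute 48 h count.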